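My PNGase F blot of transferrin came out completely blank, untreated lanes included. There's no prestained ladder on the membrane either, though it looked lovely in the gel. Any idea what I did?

Your transfer failed. The prestained ladder doesn't depend on the digest or antibodies, so its absence means the protein never reached the membrane or didn't stick. These are the likely causes, in order:

- The sandwich or leads were reversed, sending everything into the filter paper and buffer. The membrane belongs between the gel and the positive electrode.
- If you used PVDF, it may not have been activated. Wet it in methanol for 30 seconds, equilibrate in transfer buffer and keep it wet.
- No current flowed. Check the contacts and buffer, and make sure you removed the membrane's protective sheets.

If you still have the gel, look at it. A ladder still in place means little or no current passed through. An empty gel suggests reversal or poor binding, and colour on the filter paper shows which way the proteins went.

A gel that has kept its ladder and is still moist and unfixed is worth transferring again. Otherwise, rerun your leftover digest. For a standard wet tank, stack sponge, paper, gel, membrane, paper and sponge from the negative side, then run at 100 V for an hour with cooling. Check the current as it starts, and stain with Ponceau S before blocking. Untreated transferrin should run near 80 kDa, with the digested band a few kDa lower.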